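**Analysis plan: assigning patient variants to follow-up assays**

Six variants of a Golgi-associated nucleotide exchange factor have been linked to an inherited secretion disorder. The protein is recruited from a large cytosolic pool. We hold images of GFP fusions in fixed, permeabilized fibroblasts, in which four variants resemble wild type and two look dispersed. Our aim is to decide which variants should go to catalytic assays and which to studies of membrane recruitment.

**Basis for assignment.** Variants will be assigned by the Golgi's share of total fluorescence in live cells. The existing images could misdirect either group. Loss of soluble protein can make a severe recruitment defect look normal, even alongside visibly dispersed variants, while processing can also abolish real localization. All six are therefore unresolved for now.

**Acquisition.** Wild type, the variants and free GFP will be expressed at comparable levels, close to endogenous. Cells will receive 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C, followed by washing and a 30-minute chase. We will image 20–30 living cells per construct across independent transfections at 37°C, using confocal settings that detect cytosol and leave the Golgi unsaturated.

**Primary outcome.** Golgi masks will come solely from the marker, initially thresholded at the image mean plus five standard deviations. Cell boundaries will use the GFP mean. After inspection, one rule will be locked for all samples. Percent targeted will equal 100 × summed Golgi GFP / summed whole-cell GFP, both corrected for background.

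**Decision rule.** Wild type will define normal targeting, however small its share, and free GFP will define the baseline. Variants reproducibly below wild type will enter recruitment studies. Those closely matching it will enter catalytic assays, and uncertain cases will enter both. A low value will not be read as zero binding, and recovery in a crude membrane pellet will not count as correct targeting.

**Supporting checks.** We will score secretion and Golgi structure with the endogenous protein inactivated. Because evidence on processing artifacts is limited and conflicting, we will also compare each construct live and after our staining protocol. Where the two disagree, the live value will determine the assignment.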